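An internal control distorts a comparison whenever it responds to the treatment. Shine ultraviolet B repeatedly on one side of a pigmented mouse ear, and deep melanin increases there but decreases on the unlit side, for reasons nobody knows. Dividing one side by the other overstates the darkening. Each must be compared with unexposed animals.

**Exercise**

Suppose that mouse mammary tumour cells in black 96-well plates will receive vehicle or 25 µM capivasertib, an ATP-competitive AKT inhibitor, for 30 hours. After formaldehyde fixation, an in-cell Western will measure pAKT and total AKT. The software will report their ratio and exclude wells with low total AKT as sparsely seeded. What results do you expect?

**Solution**

Total AKT resembles the unlit side, being conveniently within the same sample but not necessarily unaffected. If it declines, the ratio will be too high as a measure of pAKT per cell, and the software may exclude the wells that responded best. Vehicle wells supply the equivalent of unexposed animals, but you also need a separate measure of how much material each well holds.

Prolonged ATP-competitive inhibition lowers total AKT in some cells, and about three pilot plates, from independent cultures, should show whether these are among them. Normalise each signal to a total protein stain, and check viability. Base acceptance on comparable staining and reduced downstream pS6, confirmed with pPRAS40. Permit AKT loss without making it a condition. A rise in pAKT is likeliest, but take its expected direction from the pilots.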